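Making a protein and delivering it are separate achievements, and a cell can manage the first without the second. Consider isolated leaf cells left in darkness overnight. A tagged protein meant for the chloroplast's internal membranes can enter the organelle and then linger in its fluid interior, probably because insertion needs the proton gradient that light supplies. The observer records the wrong home. In any system, arrival depends on cargo, machinery and conditions as well as on the address.

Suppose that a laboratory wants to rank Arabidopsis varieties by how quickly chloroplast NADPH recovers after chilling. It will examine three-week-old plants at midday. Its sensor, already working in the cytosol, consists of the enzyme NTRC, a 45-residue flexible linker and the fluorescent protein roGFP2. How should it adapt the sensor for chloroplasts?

The sensor, like the membrane protein, has a barrier to pass before it can do its job, in this case the chloroplast envelope. If it stops short, the varieties will be ranked on a signal from outside the organelle, or the sensor dismissed as useless.

The resemblance does not extend to the remedy. Here the known obstacle is the linker: the 45-residue version fails to accumulate in chloroplasts, while a 30-residue version gets there and senses NADPH just as well. Nobody knows why. The laboratory should shorten its Gly/Ser/Ala linker to 30 residues and add the pea ferredoxin-NADP+ reductase transit peptide. It should image this beside the longer version, and confirm overlap with chlorophyll before chilling any plants.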